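A sharp corner on a piece of chick retina can spoil a day's recording. Corners tend to set off a travelling wave of depolarisation that suppresses the tissue's response to light, probably because of minor injury from cutting. Physiologists therefore trim their pieces round.

Immunologists studying the dura, the brain's outer membrane, have their own precaution. They stimulate its T cells before digesting the tissue, since the reverse order reportedly leaves fewer alive, possibly through digestion stress. In both cases, ordinary preparation seems to diminish what the experimenter hopes to observe.

Now try a case from cell signalling.

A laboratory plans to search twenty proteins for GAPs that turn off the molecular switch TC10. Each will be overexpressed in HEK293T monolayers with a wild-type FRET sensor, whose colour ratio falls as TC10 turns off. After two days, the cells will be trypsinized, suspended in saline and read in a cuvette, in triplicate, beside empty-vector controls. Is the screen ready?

Once again, living material is taken apart just before its normal behaviour is judged, with time enough to react. Trypsin stands where the blade and the digestive enzymes stood, although the mechanisms need not match. For this sensor the outcome is known: it is nearly fully active in attached cells, and trypsinization alone reduces it to baseline. Controls and true GAPs would read equally low, and good candidates would be discarded.

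The plan needs changing, and chilling is no assured rescue. Grow the cells in coated plates and read them still attached. Include permanently active and inactive sensors to mark the range, and require a known GAP, such as p50RhoGAP, to lower the signal. Bring out the trypsin when hunting GEFs, the proteins that turn TC10 on.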